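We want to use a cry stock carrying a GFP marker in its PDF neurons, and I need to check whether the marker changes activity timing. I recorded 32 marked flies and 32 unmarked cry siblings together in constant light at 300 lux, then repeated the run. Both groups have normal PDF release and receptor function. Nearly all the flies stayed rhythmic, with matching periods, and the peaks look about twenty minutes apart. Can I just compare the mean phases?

Yes, the ordinary comparison suits these data. Brightness becomes a known problem when flies lack PDF signaling as well as CRY, because their peak can then move enough to reverse a genotype difference. Both of your groups signal through PDF normally, and cry flies in that state change phase very little between dim and bright conditions. You have no reason to add an intensity series.

Fit a cosine to each fly's activity on the same early day, such as day two, and take the time of its maximum. Within each run, find the circular mean for each group and subtract unmarked from marked. Express that gap as ((gap + 12) mod 24) − 12, and obtain a confidence interval by resampling flies within groups and runs.

Judge the interval against the smallest shift that would matter for your planned work. If it falls entirely within that tolerance, go ahead with the marked stock. Give the periods, the rhythmic fractions and the lighting conditions in your methods as you normally would.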